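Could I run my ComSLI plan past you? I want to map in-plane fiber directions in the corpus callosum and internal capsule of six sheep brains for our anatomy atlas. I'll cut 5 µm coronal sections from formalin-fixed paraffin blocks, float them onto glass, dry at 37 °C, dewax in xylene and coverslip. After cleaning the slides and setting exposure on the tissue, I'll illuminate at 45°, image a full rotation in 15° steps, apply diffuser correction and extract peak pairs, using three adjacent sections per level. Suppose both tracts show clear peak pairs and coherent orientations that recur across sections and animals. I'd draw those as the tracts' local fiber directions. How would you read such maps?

The signal in ComSLI comes from aligned structures scattering light mainly perpendicular to their length, so the first question is what remains aligned after processing. Paraffin embedding and xylene remove much of the myelin lipid, but fixed axons and their surrounding protein framework keep their direction and can still scatter. Mounting medium could reduce the refractive contrast further. That would produce weak or missing peaks, however, and clear pairs would show that enough contrast survived.

Other structures could also scatter directionally. Knife marks, folds and residual wax are candidates, but knife marks would follow the cutting direction across anatomical boundaries, while folds and wax would vary between sections. None readily explains coherent orientations in two differently directed tracts across six animals. Uneven illumination could recur, but the diffuser correction addresses it, and setting exposure on the tissue limits clipping. The 15° steps give 24 samples per rotation, enough to locate broad peaks about 180° apart.

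Some information is lost in sectioning. Callosal fibers near the midline lie largely within a coronal plane, whereas parts of the internal capsule pass obliquely through it. Steep fibers tend to give merged peaks or nearly flat profiles, so clear pairs support a usable in-plane component, which is all the atlas claims. Flotation can stretch a section slightly, but distortion large enough to redirect a tract should show as disagreement between neighbours.

None of these risks is likely to overturn the supposed result, so go ahead as planned. The maps can be read with good confidence as the local in-plane fiber directions of the corpus callosum and internal capsule at the sampled coronal levels, and drawn that way in the atlas.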